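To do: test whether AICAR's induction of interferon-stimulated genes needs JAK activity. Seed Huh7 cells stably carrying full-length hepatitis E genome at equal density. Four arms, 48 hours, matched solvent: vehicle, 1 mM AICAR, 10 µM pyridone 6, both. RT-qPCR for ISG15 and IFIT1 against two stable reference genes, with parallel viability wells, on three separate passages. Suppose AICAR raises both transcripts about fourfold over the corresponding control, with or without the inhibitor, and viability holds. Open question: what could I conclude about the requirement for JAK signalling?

Suppose we called this JAK-independent and were wrong. Which step could have failed while reference genes and viability looked fine? The obvious one is inhibition itself, since none of our four arms directly shows that pyridone 6 blocked signalling.

How likely is that? Pyridone 6 enters cells and inhibits all four JAKs at low nanomolar concentrations in enzyme assays. Cellular ATP raises the requirement, but roughly 1 µM or less generally suppresses interferon signalling, and we are using 10 µM. Huh7 cells have a conventional interferon receptor pathway, and carrying hepatitis E gives us no reason to expect drug resistance. We would need to lose roughly 90% or more of the activity over 48 hours before signalling recovered much. Even then, partial inhibition should shrink a JAK-driven response, whereas ours stays fourfold. We would need near-total failure, such as a bad stock, which is unlikely.

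Could the inhibitor instead mislead us by lowering baseline expression? It may reduce tonic signalling, but we compare AICAR plus inhibitor with inhibitor alone. Provided both transcripts remain quantifiable, a preserved fourfold rise still means that AICAR acts on top of that blockade.

We can reasonably conclude that AICAR's induction of ISG15 and IFIT1 does not require JAK kinase activity in these cells under these conditions. That is biologically plausible, since both genes can be activated without interferon receptor signalling. An interferon-alpha challenge with and without inhibitor would cheaply document the blockade, but we should expect it to confirm this reading. Independence from STAT proteins or AMPK remains a separate question.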